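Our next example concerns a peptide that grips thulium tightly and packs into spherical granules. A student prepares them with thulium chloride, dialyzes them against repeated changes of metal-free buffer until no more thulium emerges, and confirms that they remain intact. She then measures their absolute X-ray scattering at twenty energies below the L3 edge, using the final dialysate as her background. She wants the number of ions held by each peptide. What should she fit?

She should fit ordinary homogeneous spheres. You need an additional salt phase when granules sit in excess lanthanide and may accumulate unbound metal, which would be mistaken for binding. Her dialysis has already removed that salt, so the remaining thulium belongs to the peptide.

She therefore writes the metal density as xn, where n counts complexes per volume. With electron contrast Δρ calculated from the hydrated complex, and sphere scattering factor P, she jointly fits the nonresonant, cross and resonant terms as Δρ²P, Δρ(xn)P and (xn)²P. Then she reports x.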